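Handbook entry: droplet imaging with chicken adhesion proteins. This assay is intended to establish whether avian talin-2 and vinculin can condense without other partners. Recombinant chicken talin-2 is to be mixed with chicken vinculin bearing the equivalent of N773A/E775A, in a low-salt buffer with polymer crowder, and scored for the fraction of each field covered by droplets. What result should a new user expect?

The usual approach treats this double mutant as fully active, but it targets only one of two head–tail contacts. Human talin-2 forms droplets in such buffer when full-length vinculin has both disrupted, and does not with one disrupted, wild type or D1. For chicken proteins, treat an empty field as a real risk to check.

1. Align the sequences and build the counterpart of human N773A/E775A/K944Q/R945Q/K1061Q. Releasing both contacts is the first thing to try.
2. Image it beside the double mutant at two or three concentrations, an hour after mixing. This reveals whether the requirement carries over.
3. Match salt throughout, because salt can open talin and promote condensation.
4. Include wild type and an A50I-equivalent version of the five-site construct, intended to block talin binding. Droplets here point to nonspecific condensation or already-open talin.
5. Run the human pair with five-site vinculin, to confirm that the buffer supports droplets.

If the double mutant condenses and the negative controls stay clear, keep using it. If only the five-site version condenses, adopt that one.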